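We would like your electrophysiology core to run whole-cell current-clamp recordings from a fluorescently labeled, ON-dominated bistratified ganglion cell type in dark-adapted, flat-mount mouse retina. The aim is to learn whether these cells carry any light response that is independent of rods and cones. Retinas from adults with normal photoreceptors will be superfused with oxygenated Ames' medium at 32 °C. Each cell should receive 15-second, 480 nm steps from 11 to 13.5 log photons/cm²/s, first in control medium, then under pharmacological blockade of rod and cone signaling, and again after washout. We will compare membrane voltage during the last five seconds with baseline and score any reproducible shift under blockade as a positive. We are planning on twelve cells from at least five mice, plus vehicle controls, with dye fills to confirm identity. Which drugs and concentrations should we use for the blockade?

An ON-dominated bistratified cell could be one of the weakly melanopsin-expressing types, so an intrinsic response might be only a few millivolts. Your brightest steps will drive rods and cones hard, and they keep responding under synaptic blockade. Since any reproducible shift counts, I need to consider every route their signal could take.

Photoreceptor glutamate reaches ON bipolar cells through mGluR6, which L-AP4 holds activated. Rod signals also pass into cones through gap junctions, but they still have to leave through glutamate synapses. OFF bipolar and horizontal cells use AMPA and kainate receptors, and the usual DNQX or NBQX, together with D-AP5, covers these and transmission in the inner retina.

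The OFF pathway is where I see a risk. Many mouse OFF bipolar cells rely on GluK1-containing kainate receptors, where these competitive antagonists are less effective than at AMPA receptors, and they must compete with continuous glutamate release in darkness. Light could then still withdraw a little excitation, although results on such leakage differ between labs. Block of the downstream synapse should shrink that further, but your cell has dendrites in the OFF layer, and its ON dominance in control medium could hide such an input. Measuring the last five seconds excludes brief transients, but not a sustained leak. Vehicle and washout would not expose one either. A selective GluK1 antagonist is a cheap way to close this route.

Amacrine cells should lose their rod and cone drive once the bipolar pathways are silent, so I see no need for inhibitory blockers, which can destabilize the baseline. Current might arrive through gap junctions from melanopsin cells, but that would still be independent of rods and cones, which is what you are asking.

I would use 100 µM L-AP4, 40 µM DNQX, 50 µM D-AP5 and 2 µM ACET, washed in for at least ten minutes. I am fairly confident in that block, though recovery may be slow and partial. My one precaution is to inspect the whole trace before scoring a positive. Melanopsin should give a slow depolarization that outlasts the step, whereas a hyperpolarization or a shift that promptly follows light onset and offset suggests residual rod or cone input.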